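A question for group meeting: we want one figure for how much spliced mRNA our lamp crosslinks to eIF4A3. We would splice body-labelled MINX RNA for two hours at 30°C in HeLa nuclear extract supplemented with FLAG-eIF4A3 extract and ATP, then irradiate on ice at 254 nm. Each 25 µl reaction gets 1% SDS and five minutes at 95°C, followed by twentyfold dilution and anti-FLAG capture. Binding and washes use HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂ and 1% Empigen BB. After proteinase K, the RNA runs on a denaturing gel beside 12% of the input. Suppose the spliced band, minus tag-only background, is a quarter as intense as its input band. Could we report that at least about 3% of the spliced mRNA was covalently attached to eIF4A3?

The arithmetic holds: a quarter of a 12% input is 3%. Because the same spliced species is compared in both lanes, body labelling introduces no length correction, and splicing efficiency cancels.

The claim depends on recovered RNA being covalently attached. That deserves scrutiny because eIF4A3, clamped within the exon junction complex, holds spliced RNA very tightly without any crosslink, and a tag-only control would not reveal such binding. Had the samples only been washed in Empigen and 200 mM NaCl, surviving complexes would be a serious concern. Here, however, they first spend five minutes at 95°C in 1% SDS, which should unfold the protein and dismantle the complex.

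Could the grip return after dilution? The SDS falls to 0.05%, but stable clamping requires refolded eIF4A3, nucleotide and its partners, with loading normally driven by the spliceosome. Reassembly from boiled, diluted components in 1% Empigen is implausible. Capture through another protein crosslinked to the RNA is also unlikely, since denaturation separates the partners and 254 nm light joins proteins to one another inefficiently. Sticking to beads or antibody is covered by the subtraction. An unirradiated sample would test noncovalent carryover directly, but these conditions leave little reason to expect any.

The remaining errors mostly lower the estimate. Incomplete capture, RNA breakage and losses during recovery all reduce the band, while RNA crosslinked to endogenous, untagged eIF4A3 goes uncounted. These prevent 3% from being an exact efficiency, but they support its use as a floor.

The statement can therefore be reported with good confidence: at least about 3% of the spliced mRNA was covalently attached to eIF4A3 under these irradiation conditions, uncorrected for recovery.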